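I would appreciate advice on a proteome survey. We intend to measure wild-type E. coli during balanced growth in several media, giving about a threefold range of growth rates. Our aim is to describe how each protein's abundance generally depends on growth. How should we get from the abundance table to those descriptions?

Include many conditions, and bring in independent surveys. A gene's slope often changes between datasets, even from positive to negative, and genome-wide patterns shift too, so your table alone cannot establish general behavior. Nobody has settled whether noise or regulation is responsible.

Fit ln(copy fraction) against growth rate within each survey, then compare directions and magnitudes. Where they match, state the shared conclusion. Otherwise, publish each estimate, describing any consensus as a weighted average of those surveys. Leave anything that appears in just one marked as unconfirmed.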